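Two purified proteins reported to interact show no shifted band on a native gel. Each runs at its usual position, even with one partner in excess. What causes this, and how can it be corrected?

Most likely the complex is too weak or short-lived to survive the run. Once electrophoresis separates the partners they cannot rebind, so an interaction with a micromolar Kd often gives no shift, even with one in excess.

The causes worth considering, in order, are these:

- The complex dissociates. Mix both proteins at 10 to 50 µM if solubility allows, incubate for 20 to 30 minutes, and run a short gel at 4 °C. Alternatively, trap the complex with 0.5 to 1 mM BS3 for 30 minutes in HEPES, quench with 50 mM Tris, and use SDS-PAGE. Crosslink each protein alone and with an unrelated partner as controls.
- The gel conditions prevent binding. Standard Tris-glycine gels run near pH 9 with little salt. Try a near-neutral system such as HEPES-imidazole, and put any required calcium, magnesium or nucleotide in both the gel and running buffer.
- Your proteins lack something the original ones had. Compare construct boundaries, tag positions and expression hosts, since bacterial protein usually lacks regulatory phosphorylation. Cleave the tags, supply the modification, or remove an autoinhibitory region as appropriate. Occasionally a stable complex also needs a particular oligomeric state or a lipid. If the usual fixes fail, test each size exclusion peak separately, and try adding lipid if either partner binds membranes.
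- One protein is inactive. Check its size exclusion profile and binding to a known ligand, and prepare it fresh if either is poor.

The quickest way to distinguish these is a pull-down in the published buffer. Immobilize one partner, add the other at 1 to 20 µM, wash briefly, and include a beads-only control. Specific binding puts the blame on the gel. If that is negative, use an equilibrium method such as fluorescence anisotropy or ITC, since washing also loses weak complexes.

If well-folded, correctly modified proteins still show no binding at tens of micromolar, revisit the original evidence. An interaction seen only by co-immunoprecipitation may need a bridging protein or RNA, which you can test by adding lysate to the pull-down, with and without nuclease.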